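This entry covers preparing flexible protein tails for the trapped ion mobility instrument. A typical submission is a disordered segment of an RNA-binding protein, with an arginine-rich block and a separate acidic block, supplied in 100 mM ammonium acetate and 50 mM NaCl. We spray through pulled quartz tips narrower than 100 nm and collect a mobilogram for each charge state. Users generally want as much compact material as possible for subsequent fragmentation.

Each mobilogram comes from chains that leave droplets and become kinetically trapped, retaining some memory of their solution shape. Changing the analyser does not erase the buffer's influence.

1. Map the charged blocks. If opposite blocks attract, salt screens them, producing more extended ions of higher charge.

2. Calculate I = ½Σcᵢzᵢ² from all ion concentrations and charges. Volatile ions also screen, so the submission above totals 150 mM.

3. Exchange into about 20 mM ammonium acetate without NaCl, solubility permitting. This matters most. Although fine tips tolerate salt, sodium adducts cannot offset expansion in solution.

4. Test other buffer chemistries separately, because ionic strength alone cannot rank them.

5. Fix the tip size and use gentle transfer and trapping settings, since heating alters conformations.

6. Sum the area-normalised cross section distributions, weighted by charge state intensity, because single states conceal population shifts. Select an intense, compact, low-charge precursor.

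7. Compare both buffers in replicate alongside a folded protein of similar mass, which should not expand. The supporting evidence comes from only one disordered protein.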